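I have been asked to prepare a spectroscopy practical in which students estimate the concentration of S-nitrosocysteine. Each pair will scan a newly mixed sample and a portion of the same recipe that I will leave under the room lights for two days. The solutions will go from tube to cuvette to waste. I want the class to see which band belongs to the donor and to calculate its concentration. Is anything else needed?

Ordinarily I would take the faded solution as the donor-free reference, and the weakness in that habit is that donor-free can get mistaken for biologically inactive. It matters in [35S]GTPγS work, where S-nitrosocysteine aged two days in light and air nearly extinguishes receptor-stimulated binding in rat brain sections.

Here, though, the liquid only ever meets a cuvette. The students are measuring the S-NO group itself, and nothing the faded solution does to receptors can reach their spectra.

I will have them zero on the diluent, dilute both samples equally and scan from 300 to 600 nm. They should confirm that the band near 335 nm has gone from the old sample, then subtract its reading from the fresh one at that wavelength. Dividing by the molar absorption coefficient and path length, and multiplying by the dilution factor, gives their estimate. Fresh samples must stay dark and be read promptly, since they decay quickly.

The design needs no extra controls, so I will set out the reference solution two days ahead as planned.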